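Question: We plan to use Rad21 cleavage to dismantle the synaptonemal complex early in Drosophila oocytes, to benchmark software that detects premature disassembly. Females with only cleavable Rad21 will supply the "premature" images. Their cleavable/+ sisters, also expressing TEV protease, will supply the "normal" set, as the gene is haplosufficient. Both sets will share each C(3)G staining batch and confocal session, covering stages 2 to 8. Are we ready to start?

Best answer: Batch effects are the usual objection to an image benchmark, but your shared staining and imaging sessions deal with those.

I'd look instead at a reference class that is itself manipulated. If a standard carries some of the property being tested, true positives stand out less. In splicing reporters, a supposedly neutral insert can suppress a splice site, making real suppressors seem inactive.

Your "normal" sisters could be that insert, because protease is cutting some of their installed cohesin. The classes would overlap, and software that correctly spotted early disassembly would be charged with false alarms.

Haplosufficiency doesn't guarantee that a structure survives losing subunits after assembly. Induced heterozygotes can show about half the full shift, although the reason is unproven and findings vary among labs. Collect your normal images from siblings with the same Rad21 genotype and no protease. Label the induced heterozygotes "partial loss", and check them by hand against their own uninduced siblings, about 30 ovarioles each, before running the benchmark.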